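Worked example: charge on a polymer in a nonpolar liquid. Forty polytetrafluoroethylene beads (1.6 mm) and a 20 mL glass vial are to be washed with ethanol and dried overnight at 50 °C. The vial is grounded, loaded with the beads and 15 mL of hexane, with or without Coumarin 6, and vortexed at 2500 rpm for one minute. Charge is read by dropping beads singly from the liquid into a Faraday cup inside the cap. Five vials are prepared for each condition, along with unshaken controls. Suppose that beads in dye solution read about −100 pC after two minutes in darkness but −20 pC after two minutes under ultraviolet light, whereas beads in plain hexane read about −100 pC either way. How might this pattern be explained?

Faraday cup measurements are most at home with dry solids in air. They rely on the object holding its charge during transfer and bringing little else into the cup, so it is worth checking whether wet beads qualify. PTFE is an excellent insulator that takes up almost no water, and hexane, with a dielectric constant near 1.9, supports very few free ions. Your dark readings confirm that substantial charge survives immersion and transfer.

A bead does carry a film of liquid, and the cup reads their combined charge. To hide 80 pC, however, that film would need positive charge that appears only when both dye and light are present, which would itself be a form of light-driven neutralisation. You might also wonder about warming, since the dye absorbs light that hexane does not. An ordinary lamp should warm 15 mL by roughly a few degrees at most in two minutes, far too little to release most of the charge trapped on PTFE.

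The likeliest explanation is therefore that photoexcited Coumarin 6 discharges the beads. Vortexing charges PTFE negatively through contact with the glass. Neither dye alone nor ultraviolet light alone changes the reading, but together they remove about 80% of the net charge. The excited dye is more polar and is both a better electron donor and a better acceptor than its ground state, so it can plausibly exchange electrons with charged surface species and help carry charge towards the wall. These readings establish dye-mediated photodischarge, although they do not identify the exact molecular step.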